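Whatever is least firmly held is most easily lost in sample preparation. In mildly heated yeast, a protein may gather into visible foci and yet be absent when granules are spun out of the broken cells. Sturdier markers still pellet, which gives false reassurance, while the weaker association probably dissolves during lysis.

Plant microscopists face a similar pattern. Chemical clearing lets them see deep into a rice leaf, but can extinguish some fluorescent reporters while sparing others, possibly where fixation is incomplete. In both fields, a component that survives says little about one that might not.

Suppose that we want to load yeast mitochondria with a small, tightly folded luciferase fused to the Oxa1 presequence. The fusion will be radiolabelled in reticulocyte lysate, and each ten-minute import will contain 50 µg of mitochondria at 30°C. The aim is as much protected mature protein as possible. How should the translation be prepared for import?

A tight fold invites precipitation with ammonium sulfate and unfolding in 8 M urea. But a treatment strong enough to open a protein can also dislodge its companions. It would occupy the place of lysis or clearing, with the lysate's targeting factors as the easily lost component. Loading could drop, and the luciferase would get the blame. Nor can these factors be fixed in place, because the precursor has to move on without them.

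With DHFR as passenger, the treatment lowers import directed by the strong Oxa1 presequence, probably through such stripping. A different passenger might gain more from unfolding, so the outcome needs testing. Begin by adding undiluted lysate directly to prewarmed, energised mitochondria. Alongside, import a denatured portion of the same translation, with controls lacking membrane potential. Digest with 100 µg/ml proteinase K for 30 minutes on ice, and switch to urea only if the absolute protected signal is higher.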